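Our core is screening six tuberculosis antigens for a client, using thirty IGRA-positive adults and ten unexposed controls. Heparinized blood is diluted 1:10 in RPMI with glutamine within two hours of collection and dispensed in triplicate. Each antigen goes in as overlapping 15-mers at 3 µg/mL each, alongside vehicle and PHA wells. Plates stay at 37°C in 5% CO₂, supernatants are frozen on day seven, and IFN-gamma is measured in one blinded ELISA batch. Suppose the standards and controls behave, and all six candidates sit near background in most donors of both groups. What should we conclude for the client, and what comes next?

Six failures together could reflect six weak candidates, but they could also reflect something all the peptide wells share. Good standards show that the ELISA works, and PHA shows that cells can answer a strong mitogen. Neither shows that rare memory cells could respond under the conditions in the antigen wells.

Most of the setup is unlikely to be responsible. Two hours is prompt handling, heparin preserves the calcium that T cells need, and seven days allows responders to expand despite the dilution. Does the stimulus last as long as the assay needs it, though? A day-seven signal depends on continued stimulation of dividing cells, and these wells contain plasma peptidases that can cut free 15-mers. Early loading onto HLA might support an overnight response yet fade before much expansion occurs. That could flatten all six pools while leaving PHA untouched. It is only a possible cause, and laboratories have mixed results with peptides in this format, so it needs checking in your hands.

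Tell the client that the screen is inconclusive and that no candidate should be dropped. Rebleed about eight IGRA-positive donors and a few controls, and test ESAT-6/CFP-10 as both peptides and low-endotoxin protein, overnight and for seven days, with matched vehicle wells. Retest the six candidate pools by overnight PBMC ELISpot from the same bleed. If the known peptides work overnight but only the protein works at seven days, the format is the likely fault, and the full screen should move to ELISpot.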